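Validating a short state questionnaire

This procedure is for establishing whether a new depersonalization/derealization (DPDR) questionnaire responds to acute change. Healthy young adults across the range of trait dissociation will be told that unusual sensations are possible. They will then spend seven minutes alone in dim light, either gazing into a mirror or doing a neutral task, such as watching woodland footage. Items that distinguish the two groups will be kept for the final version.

1. Assign a factual article as the neutral task, matching room, lighting and duration. Woodland footage raises DPDR in average and high dissociators, so valid items could look insensitive. Reading causes no detectable rise.
2. Give the new items, an established DPDR scale and a separate absorption scale before and after in both groups. Video raises absorption at every trait level, and reading still does in average and high dissociators, so the outcomes must stay separate.
3. Select items by how much more they rise with the mirror than with reading.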